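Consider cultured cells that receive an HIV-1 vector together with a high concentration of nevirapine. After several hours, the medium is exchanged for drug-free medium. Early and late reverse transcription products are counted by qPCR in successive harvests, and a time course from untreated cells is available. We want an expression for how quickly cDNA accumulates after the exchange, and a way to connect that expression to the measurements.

The signal grows according to how many competent particles remain and how fast each works.

First, count the survivors. With decay rate d and pulse length T, the surviving fraction is exp(−dT). Taking a rough d of 0.3 per hour, a four-hour pause leaves about 30%.

Second, find their speed. At intracellular drug concentration C, the relative rate is approximately 1/(1 + C/K), with K near 0.1 μM. Exchanging the medium need not make C zero. Keeping 1% of a 10 μM dose halves the rate, and keeping 10% lowers it about elevenfold.

Third, multiply. Relative to the original population working uninhibited, output is roughly

R = exp(−dT)/(1 + C/K).

With 1% retention, R is about 0.15. The intuitive catch-up burst ignores both factors.

Fourth, recognize what the formula cannot supply. Setting C to zero and relying on decay alone can still overestimate recovery. Retained drug is only one possible explanation, alongside off-target effects and cellular responses. Predict a flat or slow rise for a few hours, with late products affected most, and treat R as something to measure.

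Fifth, measure it. Give untreated, pulsed and continuously treated cultures identical medium changes. Assay both products at the exchange, hourly thereafter and much later. Normalize to a single untreated reference, since individual scaling erases differences in yield. Estimate R as the slope after exchange divided by the initial untreated slope. Continuous treatment reveals leakage, and the last harvest separates delay from loss.

Sixth, vary dose, washing and T. A benefit from washing implicates carryover, while a deficit increasing with T suggests particle loss.

Finally, inspect model residuals after the exchange. If predictions run high, add a lag or a nonrestarting fraction and validate it on an unfitted schedule.

Use the exchange for synchronization only if recovery is demonstrably prompt. The evidence is narrow, and gentler pulses or other cells may recover sooner.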